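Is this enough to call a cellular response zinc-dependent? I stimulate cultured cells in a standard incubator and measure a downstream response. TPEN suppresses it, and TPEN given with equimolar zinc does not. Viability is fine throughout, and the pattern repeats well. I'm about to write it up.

You could be crediting zinc with copper's work. With oxygen present, TPEN strips even tightly bound Cu(I) by trapping it as Cu(II). Zinc loading blocks that too, so rescue is expected for either metal.

Run vehicle, TPEN, the membrane-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I) together, at nontoxic doses. If PSP-2 suppresses the response and copper loading abolishes that effect, copper is implicated. If only TPEN works despite confirmed copper depletion by PSP-2, zinc becomes more plausible, though iron and manganese remain possible.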